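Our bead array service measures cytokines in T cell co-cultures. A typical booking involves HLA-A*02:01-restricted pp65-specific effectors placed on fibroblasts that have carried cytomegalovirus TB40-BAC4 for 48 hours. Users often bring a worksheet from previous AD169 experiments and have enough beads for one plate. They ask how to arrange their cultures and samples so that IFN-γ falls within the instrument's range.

1. Assign undiluted wells to the TB40-BAC4 samples, and dilute only positive controls. Release may be indistinguishable from background, even with IFN-γ priming. The old worksheet probably reflects AD169's unusually large pp65 cargo. Without that excess, US11 seems to block detectable presentation unaided by US2, US3 or US6.

2. Try a small ELISA pilot before spending the beads, altering addition time, dose and effectors one by one. Support for the loss is thin and other groups' findings are mixed. Engineered T cells cultured with targets from infection onward can respond clearly.

3. Reserve wells for uninfected, peptide-loaded and AD169-infected cultures of the same fibroblasts, to establish baseline and effector function.

4. Choose fibroblasts expressing HLA-C*07:02 as well, and include a matching IE-1 clone, because this allotype largely withstands US11. HLA-C*07:01 is no substitute.

5. Wash away any added IFN-γ before co-culture, since the beads will detect it.

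6. Calculate (infected − uninfected) / (peptide-loaded − uninfected). If pp65 scores about zero while peptide and IE-1 controls respond, suspect poor presentation, because the controls show that the array works.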